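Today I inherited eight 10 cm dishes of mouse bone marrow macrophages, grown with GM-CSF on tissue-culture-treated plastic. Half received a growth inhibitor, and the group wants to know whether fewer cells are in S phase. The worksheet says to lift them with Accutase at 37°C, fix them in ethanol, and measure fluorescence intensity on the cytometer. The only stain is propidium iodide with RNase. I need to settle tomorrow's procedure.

Warm Accutase on these very adherent cells would worry me if I were measuring surface CD11b. It can reduce that staining, probably because the enzymes cut exposed protein, and in that case I would stop after ten minutes at room temperature and scrape. Here, though, the only stain is propidium iodide. My signal comes from DNA, which is inside the cell during detachment and is no substrate for a protease. None of my gates depends on an antibody either. The worksheet's warm digestion is reasonable, and what I need from it is a good yield of intact single cells.

1. I'll save the medium from each dish so that I keep any loosely attached dividing cells, then rinse with calcium- and magnesium-free PBS.
2. I'll add 4 mL of Accutase and incubate at 37°C for about ten to fifteen minutes, watching for rounding and release.
3. I'll pipette the cells into the saved medium, gently scrape off any that remain, and combine them so that the sample represents the whole dish.
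4. I'll spin at 300 × g for ten minutes, wash in PBS, count, and take equal cell numbers from every sample.
5. After resuspending thoroughly, I'll add cold 70% ethanol dropwise while mixing and leave the tubes at 4°C for at least two hours.
6. I'll wash out the ethanol twice, taking care with the loose pellets, and incubate in the propidium iodide and RNase solution for 30 minutes in the dark.
7. I'll acquire at a low flow rate on a linear scale, excluding debris by scatter and doublets by pulse area against width.
8. I'll fit the same cell-cycle model to each histogram and compare the S-phase fractions of inhibitor and control dishes.

I can book the cytometer and follow the worksheet as written.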